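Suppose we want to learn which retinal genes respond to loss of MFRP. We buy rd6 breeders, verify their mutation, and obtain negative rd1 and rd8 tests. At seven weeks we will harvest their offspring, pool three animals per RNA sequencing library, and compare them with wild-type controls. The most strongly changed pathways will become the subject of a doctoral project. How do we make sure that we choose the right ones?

Your pathway ranking depends on who enters each pool. Bought rd6 mice can harbour *Pde6b* rd10, an exon 13 mutation invisible to the exon 7 rd1 test. Homozygous pups have lost their outer nuclear layer by six weeks, so including them depresses photoreceptor transcripts, and you would wrongly credit MFRP. Pooling conceals the culprit. Therefore, Sanger sequence exon 13 for c.1678C>T in every founder, and mate only noncarriers. Then examine offspring by OCT at four and six weeks. If some show detachment or severe thinning, look for a second mutation before making libraries.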